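Does a cell that gains weight faster have to be building itself faster? Weighed in liquid, animal cells can show a spurt on entering mitosis, yet the excess can come from swelling, possibly through ion uptake. A simultaneous rise in protein synthesis seems reassuring, but doesn't establish where the weight came from.

Materials chemists meet something similar when they burn a polyamine coating off nanotubes and weigh the loss. Some tube carbon probably burns too, although uncoated controls stay intact. In each field, a sensible supporting measurement leaves a second contributor undetected. Keep that in mind as we turn to your proposal.

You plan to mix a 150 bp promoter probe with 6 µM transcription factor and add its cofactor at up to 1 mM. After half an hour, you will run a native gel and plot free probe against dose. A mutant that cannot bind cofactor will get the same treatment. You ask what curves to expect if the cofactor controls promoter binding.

If the cofactor weakens binding, I would expect a rising wild-type curve and a flat mutant curve, but you could get those without any weakening. Your plot assigns all unavailable probe to one state, and a mixed total overstates any one ingredient. Promoter complex stands for new biomass or polymer, and precipitate for swelling or tube carbon. Should the cofactor reduce precipitation, you would overestimate its effect on affinity.

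A ligand that keeps protein and DNA soluble can produce the entire apparent release. Your mutant is the reassuring measurement that misses it, because solubilization needs cofactor binding too.

Please photograph the whole gel and measure complex, free probe, smear and wells against the DNA-only lane. True release should drain the complex band, whereas solubilization should reduce well or missing signal. Then centrifuge your mixtures and titrate in solution with no cofactor, saturating cofactor and a nonbinding analogue. Divide Kd with cofactor by Kd without it, and trust an increase only if it clearly exceeds replicate uncertainty and the analogue's effect.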